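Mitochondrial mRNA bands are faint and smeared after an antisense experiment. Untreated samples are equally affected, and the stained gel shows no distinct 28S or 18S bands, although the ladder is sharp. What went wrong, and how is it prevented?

The RNA has degraded, most likely through RNase activity during harvest, extraction or storage. Losing 28S and 18S in untreated samples too shows that this isn't an antisense effect or a probe problem, and the sharp ladder largely clears the gel and running buffer, provided it's an RNA ladder.

These are the causes to consider, likeliest first:

- Endogenous RNases acted before lysis was complete. Remove the medium and immediately add a guanidinium reagent such as TRIzol, about 1 mL per 10 square centimetres, or snap-freeze pellets and add reagent before they thaw. If you isolate mitochondria first, work quickly on ice and judge quality by 16S and 12S, since clean preparations contain little 28S or 18S anyway.
- RNase got in after extraction. Replace the water, loading buffer and tubes, use filter tips, and work away from plasmid preps, which use RNase A.
- The RNA suffered during storage or heating. Keep aliquots at minus 80 °C, and denature for only 5 to 10 minutes at 65 °C in formamide loading buffer containing EDTA, because heat and divalent metals fragment RNA.

One gel should locate the problem. Run known intact RNA in fresh loading buffer, the same RNA in your old loading buffer, and another aliquot incubated in your resuspension water for an hour at 37 °C. Beside them, run an affected sample in fresh buffer. If an old reagent destroys the good RNA, you've found the source. If only your sample is smeared, the damage happened during preparation or storage. If everything smears, clean the tank and replace the gel reagents.

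Should your sample look intact in fresh buffer, simply rerun the blot. Otherwise, repeat the experiment, because degraded RNA can't give a reliable knockdown measurement. Practise the extraction on spare untreated cells first, looking for sharp bands with 28S about twice as bright as 18S, or a RIN of 8 or higher. Total cellular RNA is usually enough for mitochondrial northerns, at around 2 to 5 µg per lane.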